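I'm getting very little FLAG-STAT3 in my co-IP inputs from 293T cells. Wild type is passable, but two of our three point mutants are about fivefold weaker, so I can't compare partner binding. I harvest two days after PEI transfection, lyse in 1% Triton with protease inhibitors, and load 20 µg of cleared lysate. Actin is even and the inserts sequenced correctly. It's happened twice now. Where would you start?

I'd start with the pellet you discard, because point mutations often destabilise STAT3 and the missing protein may be Triton-insoluble. Blot equal cell equivalents of cleared lysate, pellet sonicated in SDS buffer, and a parallel well lysed directly in hot SDS.

If the totals match and the mutants are in the pellet, they are probably aggregating. Use a half to a quarter as much plasmid, harvest at 24 hours, and try 30 to 32 °C after transfection to help folding.

If the totals are low too, degradation is next. Try 10 µM MG132 for 4 to 6 hours and look for recovery in the SDS lysate. Cooler growth may help here as well. With no recovery, suspect the plasmid preps, since a correct insert says nothing about DNA quality or the backbone. Cotransfect a little GFP to compare delivery, and remake all four preps together.

For the co-IP, you can reduce wild-type plasmid until the soluble inputs match, topping up with empty vector, and scale up the dishes if needed. Normalise partner signal to FLAG in the eluate. If a mutant stays mostly insoluble, lost binding may reflect misfolding rather than a specific contact.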